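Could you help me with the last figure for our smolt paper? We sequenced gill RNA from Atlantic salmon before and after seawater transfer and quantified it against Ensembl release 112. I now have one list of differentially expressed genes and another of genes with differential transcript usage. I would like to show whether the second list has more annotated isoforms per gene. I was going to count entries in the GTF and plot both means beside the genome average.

The main thing to allow for is that counts in this annotation stop at ten. That looks like a technical cap, although the cause is unconfirmed, so read ten as "ten or more". Plain means could understate your isoform-rich list most and shrink the contrast. Here is my plan.

1. Go back to the whole GTF, before any filtering. Count unique transcript IDs per gene and make a full frequency table.

2. Confirm the hard stop in your file and look for a build-up at ten. If you have gill long reads or another annotation, see whether those genes have more transcripts there. Recheck if you change releases, because a tail that dwindles smoothly would need no exclusion.

3. Draw the histogram from one to ten, labelling the last bar "10 or possibly more".

4. Give the percentage at ten for both lists and their backgrounds. This shows how much of each set is uncertain, though it cannot tell you how many isoforms are missing.

5. Drop those genes from every set when you calculate means, and caption the values as applying to genes with fewer than ten transcripts. Don't call this a correction, since it pushes the means lower and isn't known to reduce bias. Leave the genes in your expression and usage analyses.

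6. Replace the genome average with backgrounds that passed the same filters as each list. A gene needs two isoforms to show differential usage, while one is the commonest count in this annotation. Your usage list therefore has a built-in lead, including over the expression list.

7. Bin genes by expression and obtain a Wilcoxon p-value by permuting group labels within bins. Do this with the tens left out, and again with them sharing the top rank. If your conclusion changes, say that it depends on genes with uncertain counts.

Write "annotated isoforms" throughout, because the GTF cannot tell you how many the gill really produces.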